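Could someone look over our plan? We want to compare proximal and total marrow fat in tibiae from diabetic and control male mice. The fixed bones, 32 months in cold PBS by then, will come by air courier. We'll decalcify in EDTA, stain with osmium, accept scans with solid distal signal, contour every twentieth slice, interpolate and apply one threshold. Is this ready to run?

You're letting one end of a specimen certify the other, after a long wait and a trip. A good signal in one place shows that the stain worked there. It can't reveal that material has gone missing elsewhere, and that absence will be recorded as a biological result.

Mouse tibiae that have been stored for years and flown can rupture through the proximal cortex and shed marrow. The link to handling is only an association, but the consequence is clear: proximal and total fat read low, and distal fat doesn't detectably change. Those bones would pass your acceptance test, and interpolation could draw straight across the hole. You might miss an effect of diabetes, or invent one if ruptures fall unevenly.

Add an integrity check before contouring. Have someone who doesn't know the groups scroll through every bone's cross-sections, with the display set to show the faint wall, concentrating on the proximal shaft. They should mark a bone as ruptured when a split comes with missing or escaping marrow, taking care not to count narrow vascular canals.

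Report the ruptures per group. Within each group, compare ruptured and intact bones from the growth plate to the tibia-fibula junction, and separately below it. Keep distal values where that region is undamaged and the comparison supports it, but admit only intact bones to your primary proximal and total results.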